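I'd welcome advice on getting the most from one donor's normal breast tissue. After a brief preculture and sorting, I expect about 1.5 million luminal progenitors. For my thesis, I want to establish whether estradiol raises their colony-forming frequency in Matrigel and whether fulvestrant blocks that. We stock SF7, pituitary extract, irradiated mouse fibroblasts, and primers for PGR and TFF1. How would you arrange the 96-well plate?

Most people would first stretch the sample by seeding thinly over fibroblasts. Those feeders push colony-forming frequency up without added hormone, so estradiol contributes little more and fulvestrant has little gain to block. Dense progenitors alone give a roughly twofold response.

Spend your cells on fewer wells, with 50,000 on each 50 µL of growth factor-reduced Matrigel, and keep both gel and medium free of phenol red. After seven days in SF7 plus 100 µg/mL bovine pituitary extract, give seven in SF7 containing ethanol, 10 nM estradiol, or estradiol plus 500 nM fulvestrant. Dissociate, replate identically on feeders, and calculate colonies per epithelial cell plated.

Findings vary from lab to lab, so also run vehicle and estradiol wells containing 50,000 progenitors plus 200,000 feeders. Masking will show as higher control values with a weaker fold response.

For RNA, deplete spare gels of estrogen for 48 hours before treating. PGR usually rises, but don't write off the sample merely because your two genes stay level. A reasonable first panel is PGR, GREB1, H19 and ESR1 at 24 hours, optionally repeated on day seven. Order the extra primers and build the plate around the feeder-free wells.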